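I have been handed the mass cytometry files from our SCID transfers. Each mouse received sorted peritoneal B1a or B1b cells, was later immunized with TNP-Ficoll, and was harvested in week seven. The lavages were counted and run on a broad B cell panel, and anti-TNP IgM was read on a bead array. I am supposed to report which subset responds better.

These readings arise after weeks of expansion in empty hosts, where B1a grafts can become mixed while B1b grafts mostly stay B1b. Group averages, even per total B cell, could therefore hide a subset difference. I will gate B1 cells without CD5, split them by CD5, and multiply each subset's fraction of live cells by that mouse's live lavage count. Then I will plot anti-TNP IgM against each number, looking within groups too. Evidence for this drift is thin and labs disagree, so I must check whether our own grafts changed.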